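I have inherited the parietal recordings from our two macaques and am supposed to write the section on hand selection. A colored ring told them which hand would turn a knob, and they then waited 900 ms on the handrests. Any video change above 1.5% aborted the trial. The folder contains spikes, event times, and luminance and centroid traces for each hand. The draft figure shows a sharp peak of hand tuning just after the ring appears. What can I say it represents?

All I know about the accepted trials is that motion stayed under 1.5%. A monkey could flex the cued fingers slightly every time and pass, and parietal neurons could respond to that flexion. So my first job is to find out whether the hands give away the instruction.

I'll reference luminance and centroid to the period before the ring, so that an early twitch doesn't become my baseline. Then I'll run cross-validated linear discriminant analysis on completed trials, predicting left versus right through cue and delay, with shuffled labels for comparison. Each monkey needs its own analysis, because the habit could belong to just one. I also want each hand plotted separately against the timing of the peak.

Then I must split that draft figure by animal. A peak in a monkey with uninformative motion would support a selection account, though without electromyography I can't exclude isometric tensing. A peak confined to a monkey with predictive motion gets described as possibly movement-related. With only two animals, that pattern would be suggestive, and I shouldn't write it up as proof.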